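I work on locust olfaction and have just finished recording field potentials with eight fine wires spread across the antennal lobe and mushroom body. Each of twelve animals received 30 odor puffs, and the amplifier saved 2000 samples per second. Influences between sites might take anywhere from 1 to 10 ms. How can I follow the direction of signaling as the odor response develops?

Your thirty puffs should become thirty separate fits per animal. Reaching back 10 ms takes twenty lags, which leaves plenty of room for invented connections. If a General Linear Kalman Filter receives all puffs at once with its customary constants near 0.02, it can track noise and lose the true source while predicting your signals closely. Averaging individually estimated networks damps those errors, at the price of later peaks.

For each puff, run the filter at order twenty, with the covariance and drift constants both at 0.02–0.05. Convert the coefficients A_r using A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where Fs is 2000. Calculate squared partial directed coherence, |A_kj|² / Σ_m |A_km|², for flow from wire j to wire k, and only then average over puffs and your oscillation band.

These values are not established for insects, so vary them and use the anatomy as a check. The antennal lobe should lead, with a plausible latency, and its peak outflow advantage should have a wholly positive 95% interval when you bootstrap animals.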